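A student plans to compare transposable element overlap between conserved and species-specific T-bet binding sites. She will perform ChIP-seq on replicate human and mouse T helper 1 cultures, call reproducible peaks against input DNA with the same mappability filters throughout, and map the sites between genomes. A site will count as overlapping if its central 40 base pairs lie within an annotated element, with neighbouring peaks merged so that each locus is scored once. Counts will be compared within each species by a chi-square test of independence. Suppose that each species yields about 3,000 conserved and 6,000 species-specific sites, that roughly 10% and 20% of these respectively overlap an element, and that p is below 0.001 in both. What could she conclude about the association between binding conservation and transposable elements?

The obvious reading is that species-specific T-bet sites overlap transposable elements about twice as often as conserved sites. In each species, roughly 1,200 of 6,000 specific sites overlap an element, against 300 of 3,000 conserved sites, giving an odds ratio of about 2.25. Each locus is scored once and the expected counts are large, so the chi-square test is appropriate.

Could the difficulty of mapping reads to repeats undo this? To create the association, mapping errors would have to generate false peaks within elements, which would then be classed as species-specific. About 670 of the 1,200 overlapping sites would have to be spurious to bring 20% down to 10%. That is implausible for reproducible peaks called against input with consistent mappability filters. The likelier effect is the loss of real sites in young, nearly identical elements. Because those elements are mostly confined to one lineage, losing them would shrink the observed difference.

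The straightforward reading therefore holds. In both human and mouse T helper 1 cells, binding conservation is negatively associated with transposable element overlap, and species-specific sites are about twice as likely to lie within an element. This is consistent with transposable elements having supplied some new T-bet binding sites in each lineage.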